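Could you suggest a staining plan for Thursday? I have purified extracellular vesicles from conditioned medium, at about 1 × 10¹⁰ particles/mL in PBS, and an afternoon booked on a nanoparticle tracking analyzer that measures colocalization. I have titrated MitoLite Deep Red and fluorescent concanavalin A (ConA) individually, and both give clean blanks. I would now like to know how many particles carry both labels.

Put MitoLite in first. Although the dyes have different targets, adding them together can nearly erase MitoLite detection, and your double positives with it.

Incubate 10 µL of vesicles with 1 µL of MitoLite working solution at room temperature in the dark. Try one hour, since the best interval is unknown. Add 1 µL of ConA without washing, continue to about two hours total, and dilute to 1 mL with PBS.

Run matched single stains alongside, and compare each channel's fluorescent-to-scatter concentration ratio. If losses exceed replicate variation, lengthen the first incubation or reduce ConA.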